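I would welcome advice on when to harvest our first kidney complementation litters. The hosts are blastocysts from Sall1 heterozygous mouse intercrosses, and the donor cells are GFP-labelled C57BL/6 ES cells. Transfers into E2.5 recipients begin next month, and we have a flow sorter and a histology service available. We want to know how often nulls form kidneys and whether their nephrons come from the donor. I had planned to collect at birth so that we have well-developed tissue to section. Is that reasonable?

Collect at birth as planned, because that gives you the developed nephrons your question requires. Early harvest becomes necessary when rat cells are placed in mouse embryos. There, kidney rescue takes roughly 30–40% tail chimerism, and embryos with so much rat tissue appear not to survive past E14.5, which forces collection at E13.5 followed by organ culture. Your C57BL/6 cells are mouse cells in a mouse host, so that deadline does not apply.

1. Check recipients frequently around term, or deliver by caesarean section. Sall1-null pups die soon after birth, and forming kidneys does not guarantee their survival. Record every pup, living or dead.
2. Examine each pup for GFP, count and photograph its kidneys, and note whether the bladder contains urine.
3. Determine host genotype from sorted GFP-negative cells. Donor cells carry intact Sall1 and can make a null look heterozygous in bulk tissue.
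4. Record the GFP-positive percentage during that sort. It helps explain failures, since even mouse donors must contribute enough cells to fill the niche.
5. Report nulls with kidneys divided by live null chimeras, listing dead pups separately. Use nulls without donor contribution to confirm the defect, and non-null chimeras as the reference for kidney size.
6. Section the kidneys directly and stain for GFP alongside WT1, PAX2 and LTL. They have already differentiated in the animal, so no culture period is needed.
7. Score origin by compartment, using a nuclear counterstain to reveal unlabelled cells. Sall1 loss vacates the nephron progenitors, so nephron epithelia should be donor-derived, whereas collecting ducts, stroma and vessels can remain mixed.

This will answer both of your questions. Any claim about lasting renal function would need separate tests.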